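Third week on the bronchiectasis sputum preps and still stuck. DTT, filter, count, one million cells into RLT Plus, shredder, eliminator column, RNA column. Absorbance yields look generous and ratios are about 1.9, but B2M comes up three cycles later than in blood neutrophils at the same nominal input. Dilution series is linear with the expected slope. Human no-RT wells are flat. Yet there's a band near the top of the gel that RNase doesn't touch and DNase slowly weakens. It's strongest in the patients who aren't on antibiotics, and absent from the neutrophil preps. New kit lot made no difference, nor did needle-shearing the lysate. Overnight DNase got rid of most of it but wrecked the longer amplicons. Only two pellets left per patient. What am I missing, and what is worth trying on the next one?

My best bet is bacterial DNA, and the missing step is bead beating before the eliminator column. Tough bacteria probably survive RLT Plus, shredders and needles, and the column only removes released DNA. That fits the antibiotic pattern and the clean neutrophil preps, and human no-RT wells cannot see it. Along with bacterial RNA, it would inflate your A260, so you load less human RNA than you think. Three cycles suggests roughly an eighth as much, and the linear dilution series argues against inhibition.

Test existing eluates before spending a pellet. Run bacterial 16S qPCR with and without RT, including a neutrophil prep and a blank, since polymerases can contain bacterial DNA. Compare RNA and DNA by Qubit. A strong no-RT signal tracking the band supports bacterial DNA, while a much earlier signal with RT shows bacterial RNA too. If 16S is unimpressive, suspect extracellular neutrophil DNA, which a genomic human assay will reveal if your no-RT assay spans introns. Dying sputum cells may also simply contain less B2M message, so check viability records and a second reference gene.

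For the next pellet, add 600 µL RLT Plus and vortex for 5 minutes with mixed 0.5 and 1.0 mm ceramic beads. Spin at 12,000 g for 1 minute, load the supernatant onto the eliminator and purify the flow-through without DNase. Long or repeated digestion degrades RNA, and TRIzol tends to leave this DNA behind even with beads.

Heavily infected sputum may still overload the column, so try one patient first and keep the last pellet frozen. Split the lysate with and without beads, topping each half up to 350 µL, and compare no-RT 16S, B2M and your longer amplicons. If a trace persists, try TURBO DNase once for 20 to 30 minutes at 37°C and repurify without heat inactivation.

That will not remove bacterial RNA. For fresh samples, wash the filtered cells twice at about 300 g for 10 minutes, leaving most free bacteria and DNA in the supernatant.

If B2M stays late, load by cell equivalents and normalise to two or three validated human reference genes. Your existing preps may already be usable that way, provided the targets amplify comfortably within range.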